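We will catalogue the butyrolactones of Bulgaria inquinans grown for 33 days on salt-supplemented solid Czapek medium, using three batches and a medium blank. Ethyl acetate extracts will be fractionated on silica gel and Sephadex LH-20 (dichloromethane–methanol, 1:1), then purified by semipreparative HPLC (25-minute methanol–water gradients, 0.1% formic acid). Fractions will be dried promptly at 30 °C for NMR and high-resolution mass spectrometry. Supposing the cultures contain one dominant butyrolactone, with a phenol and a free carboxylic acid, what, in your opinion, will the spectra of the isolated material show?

The spectra should show the butyrolactone as the fungus made it, with its phenol and free carboxylic acid intact.

High-resolution mass spectrometry should give the formula of the free acid, with a strong [M−H]⁻ ion in negative mode and probably [M+H]⁺ or [M+Na]⁺ in positive mode. Carbon NMR should show lactone and acid carbonyls at roughly 168–180 ppm and an oxygenated aromatic carbon near 155–160 ppm. Proton NMR should show the aromatic signals, while the phenolic and acid protons may be visible in dry DMSO-d6 but will exchange away in deuterated methanol.

Methanol with formic acid does bring methyl ester formation to mind. Appreciable Fischer esterification, however, generally needs a strong acid, heat or prolonged contact. Here the acid is weak and only about 0.03 M, the eluent contains water, each run lasts 25 minutes, and the fractions are dried promptly at 30 °C. The LH-20 step uses methanol without added acid. These conditions should produce at most a trace of ester, far too little to change the identity of a dominant compound. You should therefore see no substantial new methoxy singlet near 3.7 ppm or companion ion 14.016 Da heavier.

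The same free acid should be recovered from all three batches and be absent from the medium blank, and it can be catalogued as a fungal product.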